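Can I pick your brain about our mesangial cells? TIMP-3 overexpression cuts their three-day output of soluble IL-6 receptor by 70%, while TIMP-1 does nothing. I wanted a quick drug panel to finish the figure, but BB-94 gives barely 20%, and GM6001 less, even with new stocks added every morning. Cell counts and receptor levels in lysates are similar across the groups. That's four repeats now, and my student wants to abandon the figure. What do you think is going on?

My best bet is that this is ADAM17 and the drugs aren't fully blocking it. Sensitivity to TIMP-3 but not TIMP-1 fits, and BB-94 and GM6001 can leave days of basal shedding largely intact even when it depends on ADAM17, despite daily replacement. Why, and how widely this happens, is unclear, so let a knockdown decide.

Use two independent lentiviral ADAM17 shRNAs and a non-targeting control, since siRNA may fade. Collect fresh medium for 72 hours, normalize to cell number, and confirm depletion by blot at the start and end. If both shRNAs cut output, release depends on ADAM17, whatever the drugs do. Drop it only if strong depletion leaves output unchanged. Add TIMP-2, which should do little, and check whether TIMP-3 still has an effect after knockdown, since it inhibits other proteases too. Measure caspase-3 as well, because TIMP-3 can trigger apoptosis.

The other possibility is that most of your receptor leaves as the secreted splice variant or on vesicles, and TIMP-3 overexpression reduces that indirectly. Total receptor in lysates could easily miss this, or a change in shedding. If knockdown does nothing, run RT-PCR across the transmembrane exon in control and TIMP-3 cells, and assay the medium before and after a 100,000 g spin. Less splice variant or less pelletable receptor would point to the route.

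If you still want a drug panel, wash the cells into low-serum medium, pretreat for 30 minutes with 10 µM BB-94 or DMSO, and collect after an hour with or without 100 nM PMA, keeping the drug present. Also collect unstimulated wells at six hours, using small volumes. Include 1 µM GI254023X, which favors ADAM10, and 3 µM GW280264X, which blocks both ADAM10 and ADAM17. To check stability, test drug-containing medium that has spent 24 hours on cells, subtracting the receptor already in it. If even fresh drug fails against PMA, check for precipitation and try another lot. Blocking PMA-induced release doesn't show that a drug blocks basal cleavage, though.

I'd keep the figure, since the TIMP-3 effect is large and reproducible, but hold off on naming ADAM17 until you have the knockdown.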